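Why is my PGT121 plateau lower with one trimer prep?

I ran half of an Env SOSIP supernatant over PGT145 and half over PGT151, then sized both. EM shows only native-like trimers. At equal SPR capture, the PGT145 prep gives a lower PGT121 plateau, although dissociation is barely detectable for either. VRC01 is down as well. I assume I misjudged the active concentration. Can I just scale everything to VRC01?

Such data arise when two columns pull different glycoforms from one supernatant. Each selects entire trimers, so even perfectly folded preps can differ at sites neither column touches. Scaling to VRC01 would erase a potentially real difference.

Keep capture matched and titrate Fabs across all the main epitopes. For each, compute occupancy as (maximum Fab response / captured trimer response) × (trimer mass / Fab mass). Inactive protein should lower everything proportionally, whereas higher apex binding alongside your decreases points to selection. Slow dissociation describes only the sites that bound. Site-specific glycan analysis can support this explanation, though not prove it.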